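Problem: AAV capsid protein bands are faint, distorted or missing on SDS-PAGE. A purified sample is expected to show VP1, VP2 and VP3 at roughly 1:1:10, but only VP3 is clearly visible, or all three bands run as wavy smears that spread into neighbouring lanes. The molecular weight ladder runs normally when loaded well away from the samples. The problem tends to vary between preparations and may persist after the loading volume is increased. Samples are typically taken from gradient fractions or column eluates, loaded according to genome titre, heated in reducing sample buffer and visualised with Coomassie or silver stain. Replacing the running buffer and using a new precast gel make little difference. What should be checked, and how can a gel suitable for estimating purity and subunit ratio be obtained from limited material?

The likeliest causes are gradient medium or salt distorting the lanes, and too little protein to reveal VP1 and VP2. Caesium chloride, iodixanol and salty or acidic eluates all disturb migration, so loading more volume makes matters worse. Run a ladder mixed with the sample's buffer beside a normal ladder. Distortion implicates the buffer, while straight sample lanes showing only VP3 suggest underloading.

Exchange into PBS with 0.001% poloxamer 188 using a pre-rinsed 100 kDa centrifugal filter, repeating several times for iodixanol. For tiny volumes, use a desalting spin column or methanol/chloroform precipitation. Neutralise any sample that turns the loading dye yellow.

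Load by capsid titre where possible, because genome titre ignores empty particles. About 1e11 capsids contain 0.6 µg of protein, with only about 50 to 60 ng each of VP1 and VP2. Aim for 2e11 to 5e11 capsids for Coomassie, or 1e10 to 5e10 for silver or SYPRO Ruby. Heat at 95 °C for five minutes and use narrow wells on a 4 to 12% gel, alongside a reference AAV.

For ratios, use SYPRO Ruby or Coomassie, since silver is poorly linear, and divide unsaturated band intensities by molecular weight (87, 72 and 62 kDa). If VP1 and VP2 remain weak, confirm by western blot or CE-SDS, as some preparations really do contain less.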